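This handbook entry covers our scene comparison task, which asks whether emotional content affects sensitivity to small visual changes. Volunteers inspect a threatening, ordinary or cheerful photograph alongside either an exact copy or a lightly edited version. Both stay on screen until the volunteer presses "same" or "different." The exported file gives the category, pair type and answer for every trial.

1. Count "different" answers to edited pairs as hits. In memory tests, rejecting an edited picture can mean that its original never came to mind, which calls for a separate "similar" response. Here the original remains visible, so retrieval cannot fail and two choices suffice.
2. Count "different" answers to identical pairs as false alarms, because willingness to report a change may vary with content.
3. Calculate sensitivity from those two rates with the usual same/different signal detection model, and compare categories within volunteers, since everyone sees all three.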